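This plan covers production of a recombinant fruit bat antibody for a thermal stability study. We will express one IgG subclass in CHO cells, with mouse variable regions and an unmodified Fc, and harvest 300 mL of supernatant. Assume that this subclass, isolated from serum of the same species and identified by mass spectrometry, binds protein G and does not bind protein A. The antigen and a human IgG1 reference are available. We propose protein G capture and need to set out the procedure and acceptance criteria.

Choosing a resin from serum data is risky when the data describe total IgG and the product is a single subclass. Flying fox family serum can prefer protein G, for example, even though recombinant black flying fox IgG1 purifies on protein A as well. Where bulk serum is the only guide to an unfamiliar Fc, both resins deserve a small trial.

Our information concerns the isolated subclass that we will express, from the same species, and the construct leaves its Fc unchanged. The failure to bind protein A is therefore a property of the Fc we need to capture, and protein G is the appropriate resin.

1. We will clarify the harvest by centrifugation and filtration, reserve a sample, and estimate its antibody content to size the column.

2. We will equilibrate protein G in neutral buffer and load below its capacity. The flow-through will be stored until the batch is accepted, as in any routine purification.

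3. We will wash with the same buffer until absorbance at 280 nm returns to baseline.

4. We will elute with 100 mM glycine, pH 2.7, into tubes containing Tris neutralising buffer. Keeping the acid exposure brief matters for material destined for stability measurements.

5. We will pool the antibody fractions, exchange them into the study buffer and measure their concentration.

6. We will run the load, flow-through and eluate on a reducing gel and estimate heavy-chain recovery, taking the volumes into account. Any appreciable antibody in the flow-through will be reapplied after we have checked the loading against capacity.

7. We will examine the pool by size exclusion beside the human reference and confirm antigen binding by ELISA.

Acceptance will require dominant bands near 50 and 25 kDa, a main peak consistent with intact monomeric IgG, and concentration-dependent antigen binding. Production will proceed on protein G as proposed, without a protein A trial.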